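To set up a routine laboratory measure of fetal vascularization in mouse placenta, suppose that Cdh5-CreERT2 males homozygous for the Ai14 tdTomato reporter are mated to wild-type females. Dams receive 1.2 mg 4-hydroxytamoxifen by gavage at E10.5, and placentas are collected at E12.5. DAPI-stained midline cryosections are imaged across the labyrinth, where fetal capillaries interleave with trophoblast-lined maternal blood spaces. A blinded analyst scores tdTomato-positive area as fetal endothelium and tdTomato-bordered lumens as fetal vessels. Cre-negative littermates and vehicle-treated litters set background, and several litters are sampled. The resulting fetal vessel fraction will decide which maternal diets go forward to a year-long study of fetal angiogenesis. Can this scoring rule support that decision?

Your cross removes the most obvious worry. Both Cre and reporter come from the father, so maternal endothelium and blood cannot be labelled. Your controls cover autofluorescence and recombination without induction, and two days should allow ample tdTomato accumulation. Induction at E10.5 can also label blood progenitors, but most circulating red cells at E12.5 arose earlier, so I would expect little added area from them.

However, trophoblast carries the paternal alleles too, so your rule depends on the Cdh5 driver being silent there. That is unsafe to assume. Trophoblast that lines maternal blood channels can adopt endothelial features, including expression of VE-cadherin, the Cdh5 product. This is clearest in invasive cells around the spiral arteries, and how far your transgene labels trophoblast within the labyrinth is unmeasured. If it does, maternal spaces would acquire red borders and be counted as fetal vessels.

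Would your design reveal that? Such labelling would require both Cre and 4-hydroxytamoxifen, so both controls would look clean, and blinding and extra litters would reproduce the same error. Nor need it cancel between diets, since diet can alter trophoblast and maternal blood spaces independently of fetal capillaries. You could therefore select a diet for its effect on the wrong circulation.

The rule cannot yet support your decision on tdTomato alone. Before ranking diets, co-stain sections from each diet for an independent endothelial marker, such as nuclear ERG, and for cytokeratin to identify trophoblast. Count a lumen as fetal only when its immediate lining is endothelial, and adopt the simpler tdTomato score for routine use only if the two classifications agree.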